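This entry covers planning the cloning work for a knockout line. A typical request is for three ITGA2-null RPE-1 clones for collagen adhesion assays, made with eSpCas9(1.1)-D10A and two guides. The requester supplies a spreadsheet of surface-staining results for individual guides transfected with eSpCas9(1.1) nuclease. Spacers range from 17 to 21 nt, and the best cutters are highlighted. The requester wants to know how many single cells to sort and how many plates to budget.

The plate budget depends on the knockout rate of the chosen pair, which the spreadsheet cannot supply. Poor nuclease guides can be effective D10A partners, so using only the highlighted guides may commit you to a weaker pair and extra cloning.

1. Confirm the nickase before testing anything, because variants differ in activity and in their tolerance of spacer length.
2. Map all PAM-out pairs on opposite strands within roughly 100 bp. Never exclude a guide solely for weak nuclease activity, truncation or an extra 5′ G. D10A does not need RuvC cutting, and a strong partner may compensate, so offer each guide several partners.
3. Transfect these pairs with the nickase on three independent occasions. Include non-targeting and single-guide nickase controls at equal total DNA, so that dose does not distort the comparison. Single nicks produce too little knockout to rank guides.
4. Record the transfected fraction near day 3 and the knockout fraction near day 10. Calculate (knockout fraction − background) / transfected fraction to separate editing from delivery.
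5. Order the pairs, allowing for replicate scatter. Eliminate a guide only when all its pairs clearly trail, since one failure may be the partner's fault.
6. Repeat the best pairs and sequence across both nicks to verify the edits, which should be mostly deletions. Select the best reproducible pair, resolving ties by predicted off-targets. If none is adequate, try ordinary or Sniper D10A before redesigning, because the enzyme may be the limitation.
7. Budget from the selected pair. On average, wells needed = clones wanted / (null fraction in the population being sorted × fraction of wells yielding a colony). Use that population's measured null fraction, and add a generous margin for chance and failed genotyping.

Do not assume any gain in advance. Rescue is documented at only a few targets with plasmid delivery, and it is not assured for two inactive guides or a mismatched 5′ G. Quote a plate count after step 6.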